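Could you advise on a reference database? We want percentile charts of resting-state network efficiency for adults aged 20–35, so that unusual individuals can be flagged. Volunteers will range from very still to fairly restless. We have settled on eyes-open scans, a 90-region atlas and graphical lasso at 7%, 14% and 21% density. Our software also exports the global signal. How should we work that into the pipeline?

You have a contaminating signal and an estimator that charges for every connection, so it matters which comes first. It is tempting to hand such an estimator the contaminant and trust it to adjust everything else. But it may economise on exactly the connections needed for that adjustment. Whether this is what actually goes wrong remains open.

For your charts, appending the global signal to the atlas would leave percentiles partly dependent on stillness. Someone could be flagged for having moved.

All three of your densities lie in the range, about 5–25%, where graphical lasso is sensitive to motion. On its own it loses most of that sensitivity only in denser graphs. A global node makes essentially no difference, while regressing the signal out first helps. Support for this is thin, so verify it in your volunteers.

After your usual nuisance cleaning, regress each of the 90 series on the global signal and save the residuals. You can do this before or after temporal filtering. Run graphical lasso on those residuals, tuning each person's penalty to each target density. Keep a second set of charts without the regression, which can introduce distortions of its own, and check both against mean framewise displacement before publishing any cut-offs.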